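Can demanding perfect agreement eliminate the right answer? Maize geneticists tracing a mutation that restores pollen fertility may require it in every fertile descendant. But new restoring mutations arise at other genes, so one fertile noncarrier can disqualify the correct candidate. Any rule that tolerates no exceptions fails where true cases sometimes produce them.

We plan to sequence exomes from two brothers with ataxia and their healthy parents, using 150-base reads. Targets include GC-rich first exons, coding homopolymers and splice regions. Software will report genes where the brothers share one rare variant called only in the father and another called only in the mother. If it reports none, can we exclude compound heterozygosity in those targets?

This plan also lets one discordant observation veto a candidate, so real but imperfectly documented cases disappear.

| Part | Maize | Family |
|---|---|---|
| Demand | Mutation in every fertile plant | Parental call for each variant |
| Exception | Independent restorer | Carrier missed beside a repeat |
| Loss | Restoring gene | Disease gene |

An empty report would therefore exclude too little to justify dropping the model. The remedies differ, because the plant truly lacks the mutation, while the parent may lack only the call.

Build the list from the brothers, taking every gene where they share at least two rare heterozygous coding or splice-region variants. Then rank and phase with the parents. For variants called in neither parent, inspect the family's reads: matching parental reads support inheritance, while poor coverage leaves it unresolved. Confirm by Sanger sequencing.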